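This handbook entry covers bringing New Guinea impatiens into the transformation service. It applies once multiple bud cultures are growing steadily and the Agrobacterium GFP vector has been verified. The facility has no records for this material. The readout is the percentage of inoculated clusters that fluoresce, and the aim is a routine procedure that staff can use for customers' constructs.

The usual first attempt is three days of co-culture on agar. In the related Impatiens walleriana, bud clusters barely transform that quickly and need six or seven days. That evidence is narrow, and some plants do best near three days, so test the timing here.

1. Lay ten inoculated clusters per 100 mm dish on filter paper with about 40 µL of inoculation medium and no agar. Such dryness can restrain Agrobacterium for up to ten days on walleriana, making longer contact practical.
2. Assign four dishes each to three, five, six, seven and nine days, in darkness at 24°C. A series ending at three days could miss the useful window entirely.
3. Inspect for drying and overgrowth, since tolerance differs between species.
4. Move each set to selection on its assigned day, but score GFP and browning at one common time after inoculation, so that expression time is equal.
5. Repeat, then adopt the shortest duration giving near-maximal expression and healthy shoots, because further days only add risk.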